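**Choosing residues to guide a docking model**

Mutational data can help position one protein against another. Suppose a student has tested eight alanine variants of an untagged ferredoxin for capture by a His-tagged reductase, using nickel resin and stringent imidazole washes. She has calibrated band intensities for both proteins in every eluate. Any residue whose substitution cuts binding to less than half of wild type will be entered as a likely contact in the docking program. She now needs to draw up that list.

Genuine contacts can drop off the list if ferredoxin is divided by recovered reductase. Binding may help the reductase withstand washing, giving wild type a larger denominator and lifting weak variants above the cutoff.

With reductase input fixed and ferredoxin doses matched, subtract each variant's recovery on resin without reductase, then divide by the equally corrected wild-type amount. Apply the cutoff to this semiquantitative score, and tabulate recovered reductase beside it. Normalizing to recovered reductase is justified only when replicates show the same recovery with each ferredoxin as with none.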